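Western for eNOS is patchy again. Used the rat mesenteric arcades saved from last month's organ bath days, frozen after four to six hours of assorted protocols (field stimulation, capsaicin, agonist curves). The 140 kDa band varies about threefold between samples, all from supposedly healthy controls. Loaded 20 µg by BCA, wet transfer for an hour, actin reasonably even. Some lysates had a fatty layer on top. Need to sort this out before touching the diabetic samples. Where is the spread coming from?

Most likely the samples differ in surviving endothelium after hours of assorted protocols. Actin mostly reflects smooth muscle, so it won't show this. Reprobe for CD31 or VE-cadherin, and stain with Ponceau.

- If the endothelial marker tracks eNOS, endothelial content is the cause. Use fresh arteries, cleaned in cold buffer and snap frozen immediately.
- If the fatty lysates are the outliers, suspect adipose protein and lipid inflating the BCA. Trim the fat, spin cold twice, collect beneath the layer and reassay.
- If the upper Ponceau bands are patchy, transfer overnight at 30 V in the cold.
- If eNOS is low relative to the marker, check whether those arcades had capsaicin. It releases CGRP and may lower mesenteric eNOS within about three hours, so don't use them as controls.

Before the diabetic samples, run four fresh controls in duplicate. Keep reporting eNOS against both total protein and the endothelial marker, since diabetes can itself damage endothelium.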